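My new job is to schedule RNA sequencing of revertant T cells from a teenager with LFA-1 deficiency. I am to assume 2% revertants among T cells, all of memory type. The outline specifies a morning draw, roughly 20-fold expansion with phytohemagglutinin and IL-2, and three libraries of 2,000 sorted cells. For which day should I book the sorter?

Choosing a harvest day presumes that waiting buys me more of the cells I want. But each part of a mixed population grows at its own rate, and a rising total can conceal a subset that never increases.

If my revertants don't divide, that expansion leaves them at about 0.1%, or lower if some die. A late booking would mean a longer sort for no more cells, and perhaps no libraries.

Although the evidence is limited, revertant memory cells in this disease can indeed fail to proliferate with phytohemagglutinin or CD3/CD28, while deficient cells expand normally. I can't count on purifying them and growing them afterwards either.

So I will book the day of the draw, include CD4, CD8, γδ and memory markers, and sort uncultured positives and matching negatives straight into lysis buffer for low-input libraries.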